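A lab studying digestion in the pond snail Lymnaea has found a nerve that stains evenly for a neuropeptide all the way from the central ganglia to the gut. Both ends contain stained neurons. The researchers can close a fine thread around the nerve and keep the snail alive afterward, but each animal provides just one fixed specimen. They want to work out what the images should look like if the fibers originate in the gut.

Begin with what the antibody detects in any segment:

Peptide present = existing stores + arrivals − losses.

On the side still connected to the cell bodies, transport continues. Arrivals may be small beside existing stores, however, so brightening is not guaranteed. Distance divided by transport speed gives only an arrival time.

On the disconnected side, supply stops but the stores remain. Staining falls only as they disappear, probably through degeneration, whose pace transport speed cannot predict. This slower process sets the wait. For the Aplysia esophageal nerve near 15°C, allow three days, because one is too short and two is unreliable.

Now define R as a segment's staining divided by that of a matching untied nerve. Initially, R is near 1 on both sides. With cell bodies in the gut, R eventually falls on the ganglion side while the gut side may stay near 1. Central cell bodies predict the reverse.

The Aplysia timing is thinly supported and may not transfer. Run a Lymnaea time course that includes three days and longer, then confirm the source by backfilling and immunostaining.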